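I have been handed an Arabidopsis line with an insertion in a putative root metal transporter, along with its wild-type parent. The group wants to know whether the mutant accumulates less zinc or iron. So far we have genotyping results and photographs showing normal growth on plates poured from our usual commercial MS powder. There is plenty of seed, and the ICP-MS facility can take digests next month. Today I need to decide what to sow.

A seedling's metal content depends on the chelators around its roots as well as the metals supplied. Commercial MS can contain citrate, which the standard formula lacks, at around 50 µM. Beside 100 µM iron and 30 µM zinc, that can lower seedling iron and open a zinc gap between genotypes. Sharing plates won't cancel something the lines respond to differently, and elemental analysis won't detect it.

I'll therefore build the baseline from salts and make citrate a treatment.

1. In final mg/L, I need ammonium nitrate 1650, potassium nitrate 1900, magnesium sulfate heptahydrate 370, monopotassium phosphate 170 and separately dissolved calcium chloride dihydrate 440.
2. My 1000× stocks will supply, in final mg/L, boric acid 6.2, manganese sulfate monohydrate 16.9, zinc sulfate heptahydrate 8.6, potassium iodide 0.83, sodium molybdate dihydrate 0.25, and 0.025 each of copper sulfate pentahydrate and cobalt chloride hexahydrate. A 100× stock, kept dark, will supply ferrous sulfate heptahydrate 27.8 and disodium EDTA dihydrate 37.3.
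3. After checking other additives for citrate, I'll split each batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. I'll bring each to pH 5.7 with KOH, add agar and autoclave.
4. Both lines go on every medium, with at least three pools of about 200 seedlings each, harvested exactly at day 10. I'll add a later harvest because differences can emerge with age even without citrate.
5. I'll calculate mutant-to-parent ratios for each metal and medium and test the genotype-by-citrate interaction. Steady ratios would suggest citrate matters little, while a citrate-dependent gap would be a conditional phenotype.
6. My report will state the medium's source and citrate concentration.

The evidence behind this concern is narrow, so the series will have to tell me whether our mutant responds.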